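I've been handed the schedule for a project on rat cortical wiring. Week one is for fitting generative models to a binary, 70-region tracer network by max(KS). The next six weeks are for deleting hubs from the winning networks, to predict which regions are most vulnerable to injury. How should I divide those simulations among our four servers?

Six weeks of region-specific work will rest on one test of overall resemblance. A screen like that passes whatever defects it is insensitive to, and every later stage inherits them. If misplaced long connections slip through here, I'll be deleting the wrong hubs and naming the wrong regions as vulnerable.

In human cortex, max(KS) mainly reflects short-range structure. Length-matched rewiring disturbs it more for short edges, probably via triangles, although long edges matter more to hub placement. Rats may differ, so I need a checkpoint before allocating servers.

Week one will also include about 30 runs each of shortest-first, longest-first and random length-matched rewiring, tracking the KS components against degree correlation. Week two goes to measuring each winner's long-edge recovery, false long edges and degree rank correlation. I'll split the deletions evenly across servers only for networks that hold up on those measures.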